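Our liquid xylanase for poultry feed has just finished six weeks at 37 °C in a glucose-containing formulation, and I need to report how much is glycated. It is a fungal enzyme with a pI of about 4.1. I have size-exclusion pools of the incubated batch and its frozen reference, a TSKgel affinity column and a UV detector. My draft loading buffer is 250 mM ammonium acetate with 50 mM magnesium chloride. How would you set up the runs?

Change the loading buffer first. Both salts can drive unglycated xylanase onto a boronate phase, exaggerating the damage, while 100 mM ammonium acetate alone at pH 8.6 can still catch most glycated molecules. Inject both pools above and below that concentration, and choose whichever minimizes reference binding while remaining repeatable. Add 400 mM sorbitol for elution, as weaker eluents can cause undercounting. Report bound/(bound + flow-through) from blank-corrected areas for each pool. Only one xylanase underpins this recipe, so confirm by mass spectrometry that little +162 Da protein passes through.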